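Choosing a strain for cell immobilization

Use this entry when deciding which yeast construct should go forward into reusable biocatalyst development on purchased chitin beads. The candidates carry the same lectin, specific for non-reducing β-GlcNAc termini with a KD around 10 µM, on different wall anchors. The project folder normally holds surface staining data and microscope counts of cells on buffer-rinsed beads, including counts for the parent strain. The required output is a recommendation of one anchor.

Before ranking anchors, repeat the counts on beads partially digested with chitinase. Rinsed beads may offer so few reachable chain ends that no cell can form several bonds at once, making good and bad anchors look equally useless.

1. Wash away the storage liquid and set aside untreated beads. They will show whether the support was limiting attachment.
2. Digest the remainder with mixed endo- and exochitinases, such as those from Trichoderma viride. This is the decisive step, because internal cuts create non-reducing ends. Try 0.1–1 mg/mL at pH 6 and 25 °C, withdrawing samples at 15, 60 and 240 minutes. These conditions have not been validated.
3. Rinse every sample thoroughly, because liberated GlcNAc and diacetylchitobiose compete at micromolar levels.
4. Stain the cells fluorescently for counting and suspend them in binding medium, with 10 mM CaCl₂ if the lectin needs calcium. Combine cells and beads 3:1, pairing every strain, including the parent, with treated and untreated beads.
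5. Remove loose cells by adding 1 mL medium to 200 µL of suspension. Invert, incubate for two minutes, invert again, let the beads settle for ten seconds and draw off the liquid. Repeat once.
6. Calculate attached/(attached + free) across about ten comparable fields. This is not capture yield, since discarded cells are excluded.
7. Do not count cell clumps as attachment, because displaying yeast can stick to each other. In a separate aliquot, 25 mM EDTA should break up calcium-dependent clumps.
8. Select the gentlest digestion that preserves the beads and distinguishes displaying cells from the parent. Check specificity by competition with free GlcNAc.
9. Compare anchors on that single batch, so that all face the same ligand supply.

Support for this treatment is limited to one lectin and bead source, and end exposure is inferred. Check retention over your intended operating time before committing, because a brief assay cannot establish it.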